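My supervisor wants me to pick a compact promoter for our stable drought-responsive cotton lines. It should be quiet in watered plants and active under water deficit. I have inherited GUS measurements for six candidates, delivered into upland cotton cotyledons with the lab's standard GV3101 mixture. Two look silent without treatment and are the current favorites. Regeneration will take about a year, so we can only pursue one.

Before choosing, I need to know whether those two are really quiet. GV3101 delivers so little expression in cotton that a leaky promoter could read as zero. LBA4404 should lift the signal about tenfold, to roughly four times what EHA105 would give, so it is my starting point for detecting faint activity.

However, I cannot judge drought regulation from that alone. LBA4404 also drives more wound-responsive transcription, which might raise the watered baseline and hide induction. Adding Silwet L-77 would carry the same risk. For the deciding comparison, I will put all six candidates in EHA105 with 0.01% Tween 20 and test watered and stressed plants.

Each condition needs at least three seedlings per construct. I will calculate 4-MU per minute per milligram of protein and subtract a promoterless control carried by the same strain. Since the expected gains are poorly established, I will check them with one candidate and measure GhWRKY40 against GhUBQ7 in inoculated and untouched seedlings. Only then will I nominate a promoter for a year of tissue culture.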